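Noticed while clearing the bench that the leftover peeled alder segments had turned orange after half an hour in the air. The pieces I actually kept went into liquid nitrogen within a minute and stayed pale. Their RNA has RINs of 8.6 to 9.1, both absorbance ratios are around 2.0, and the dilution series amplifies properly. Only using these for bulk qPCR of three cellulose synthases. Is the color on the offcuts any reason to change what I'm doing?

No, carry on as you are. Cut alder normally turns orange as its phenolic compounds oxidize in air. Oxidized phenolics can bind RNA and inhibit enzymes, but your frozen pieces stayed pale, and the RINs, ratios and dilution series show that the RNA is intact, clean and amplifying without inhibition.

Keep freezing within a minute, store the pieces at minus 80 °C, and don't let the tissue or powder thaw before it's in lysis buffer, since the same reaction can start on thawing.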